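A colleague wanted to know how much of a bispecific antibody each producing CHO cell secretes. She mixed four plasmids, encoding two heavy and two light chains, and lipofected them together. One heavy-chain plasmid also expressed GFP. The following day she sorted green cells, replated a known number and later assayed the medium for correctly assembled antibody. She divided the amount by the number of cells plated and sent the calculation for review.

The denominator probably includes many cells that cannot make the complete antibody. GFP vouches only for its own plasmid, because even abundant DNA uptake does not ensure that every construct is expressed. As few as a third of expressing cells may show all four, which could make her productivity figure about twofold too low. That size is borrowed from limited evidence in a human line, so she must check it in CHO cells.

She should give each chain's plasmid a different bright reporter, or consolidate the chains onto fewer labeled plasmids. Single transfections will provide compensation, and mixtures lacking one plasmid at a time will define the thresholds. She should then collect live singlets positive for every reporter, verify their purity and compare their secretion with that of partial and negative cells.

Her report should list any-positive and all-positive fractions, and the latter should determine the culture size. She can pilot a full dose of each plasmid against fixed total DNA, but more DNA may simply harm more cells.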